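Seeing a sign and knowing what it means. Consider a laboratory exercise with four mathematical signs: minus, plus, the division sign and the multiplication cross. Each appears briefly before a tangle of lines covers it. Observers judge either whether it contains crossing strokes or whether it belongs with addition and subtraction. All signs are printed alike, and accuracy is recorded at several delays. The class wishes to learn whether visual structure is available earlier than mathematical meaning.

The scores combine trials on which a sign was seen with trials on which it was guessed. If the uncrossed signs vanish more readily, emptiness itself suggests "uncrossed", raising only the structure score. Calibrating overall accuracy does not prevent this.

Begin instead with a detection task in which half the displays are blank. For each observer and sign, find d′ = z(hit rate) − z(false-alarm rate) at intermediate delays. Thicken or dim individual signs, retesting until the values are similar, and use those versions for both judgements.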